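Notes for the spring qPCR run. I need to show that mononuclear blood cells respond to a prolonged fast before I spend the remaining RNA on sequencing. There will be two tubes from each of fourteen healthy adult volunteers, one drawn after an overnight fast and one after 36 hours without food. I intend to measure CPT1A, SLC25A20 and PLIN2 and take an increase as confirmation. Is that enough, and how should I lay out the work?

When does this panel mislead? The case I know is young male C57BL/6 mice fasted for 24 hours. Their mononuclear cells can show no clear rise in Cpt1a or Slc25a20, and a fall in Plin2, even though the fast worked. A group-level drop in Srebf1, Insig1 and Scd1 confirms the response there. Labs get differing results, so with mice I would check both sets on paired fed and fasted samples.

My tubes will come from healthy adult people, though. In their cells, all three of these PPARα targets are higher at 36 hours than after an overnight fast, which is exactly my comparison. Whatever accounts for the mouse pattern, it gives me no reason to change markers.

So the work goes like this:

1. I will have everyone finish dinner by eight in the evening, then draw blood at eight on each of the next two mornings. That gives 12 and 36 hours at the same clock time.
2. I will record adherence and blood ketones at both visits, as routine evidence that people went without food.
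3. I will isolate the cells promptly, keeping the delay similar for every tube, then extract the RNA and check its quality.
4. I will reverse-transcribe equal amounts and put each person's two samples on one plate, with technical replicates and the normal negative controls.
5. After confirming that my reference genes are stable, I will subtract their mean Ct from each target's Ct. The 36-hour value minus the overnight value gives ΔΔCt, and the fold change is 2^(−ΔΔCt).
6. I will assess the paired differences across all fourteen people, expecting higher expression of each gene.

I am ordering the three usual assays. When they show the rise, I will count the response as confirmed and send the RNA for sequencing.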